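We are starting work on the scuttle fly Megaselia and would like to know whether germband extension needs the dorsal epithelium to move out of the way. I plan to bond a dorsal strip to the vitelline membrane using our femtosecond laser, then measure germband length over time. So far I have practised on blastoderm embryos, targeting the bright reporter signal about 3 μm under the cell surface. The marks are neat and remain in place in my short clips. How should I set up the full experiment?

Your target lies 3 μm under the surface, within the range that gives only temporary anchors in Drosophila. There, a focus 2–5 μm deep restrains the cells initially, but they later break free and move more normally. A focus at the boundary between cells and vitelline membrane holds throughout mesoderm invagination. Your clips cannot reveal which kind of bond you have, because little is pulling on it yet.

Use the bright signal to find the cells, then move outward to that boundary before firing. Find it again as you advance along the curved strip.

The rule is practical experience from another species and an earlier movement, so it does not guarantee a hold through Megaselia germband extension. Calibrate power and exposure at the boundary, and run your pilot movies through the entire extension period.

For every experimental embryo, make a kymograph across the strip along the direction of tissue flow. If the marked cells begin to travel, end the constrained measurement there, since further extension says nothing about a fixed dorsal epithelium. When strips slip, revisit depth first.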